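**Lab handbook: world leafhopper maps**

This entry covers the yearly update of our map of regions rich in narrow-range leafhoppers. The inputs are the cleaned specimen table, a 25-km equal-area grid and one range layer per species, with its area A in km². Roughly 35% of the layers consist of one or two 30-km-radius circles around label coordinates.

1. Sum 1/(A + c) per cell, keeping every species. Circles usually understate ranges, so plain 1/A makes collecting stops into hotspots.
2. Begin with c = 60,000 km², about twenty circles. Damping must reach plausible true ranges, and circle-sized constants do little.
3. Also run 0, 5,000, 15,000, 30,000 and 120,000. The default is unvalidated, and small constants can all share artifacts.
4. Save the lowest setting at which isolated dots mostly vanish and known small centers persist, because higher settings drift toward ordinary richness.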